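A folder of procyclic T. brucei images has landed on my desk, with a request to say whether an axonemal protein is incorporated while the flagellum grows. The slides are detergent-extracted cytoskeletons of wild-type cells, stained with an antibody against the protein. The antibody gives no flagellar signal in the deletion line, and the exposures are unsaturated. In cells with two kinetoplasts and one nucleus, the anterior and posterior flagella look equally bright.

I should quantify these images in the ordinary way and, if the brightness is equal, report incorporation during assembly. Such a result would need confirmation if it came from an endogenous C-terminal fusion alone. That kind of tagging can make a late protein look early, possibly by replacing the 3′ untranslated region or changing the protein's interactions. These cells are wild type, however, so the gene and its product are unaltered, and the deletion control supports the antibody's specificity. I am already looking at the native protein and have no reason to make tagged lines.

I will trace both flagella in each dividing cell, remove the local background and express the staining per unit length. Then I will divide the posterior, new flagellum's value by the anterior one's and plot the result against new flagellum length, setting aside cells too faint to measure. If the ratio stays close to one from short flagella to long ones, I will write that the protein is added as the axoneme is built.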